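## Weeks of chromate can leave less chromium in cells than one day

In A549 cells passaged and redosed twice weekly with 1 µM soluble chromate, intracellular chromium at harvest settles at about one third of its 24-hour value. It is at that level by week one and stays there through week five, despite fresh dosing and cell counts that fall to about half those of untreated cultures.

This matters whenever you compare a short exposure with a long one in passaged cells. Be alert to any plan that treats equal medium concentrations as equal internal doses, or extrapolates upward from day one to a plateau. Either can overestimate the chronic level at harvest about threefold or more. Raising the acute dose to mimic weeks of buildup then widens the mismatch.

## Why the chronic level is lower

The cause is unknown. Denser cultures and dilution by cell division are possible explanations. Alternatively, the gap could reflect time since the last feed rather than weeks of exposure.

## Fit the acute dose to the chronic level

Before fixing doses, run the chronic exposure for two weeks and measure intracellular chromium weekly, alongside a 24-hour exposure at the same concentration and untreated controls. Calculate the concentration as chromium amount divided by the product of cell number and mean cell volume.

If the chronic level is lower, the first thing to try is a proportionally lower acute dose:

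Matching dose = acute test dose × chronic level / acute level.

For chronic 1 µM and a roughly threefold gap, this gives about 0.35 µM for 24 hours. That is only a starting estimate, because it assumes that acute uptake stays proportional to dose below 1 µM. Bracket it with 0.1, 0.2, 0.35, 0.5 and 1 µM under comparable culture conditions, and interpolate the final dose from the measured chromium.

## Other doses, cells and metals

In these cells, the plateau holds from 0.2 to 1 µM, and its height rises almost linearly with dose. The drop from the 24-hour value is established at 1 µM. For other doses, cell lines, feeding schedules or metal compounds, run the same comparison before assuming either buildup or a threefold drop.

When your comparison needs equal intracellular chromium at harvest, measure the chronic level first and choose the acute dose to match it, even if that puts the acute dose below the chronic one.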